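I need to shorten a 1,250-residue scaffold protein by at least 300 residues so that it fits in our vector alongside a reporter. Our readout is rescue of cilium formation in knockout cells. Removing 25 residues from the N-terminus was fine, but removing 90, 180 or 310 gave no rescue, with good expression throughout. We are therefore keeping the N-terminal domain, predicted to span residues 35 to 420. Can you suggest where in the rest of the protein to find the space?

The N-terminal domain may still be your best saving. All three failed constructs begin inside it, and part of a domain can misfold, misdirect the protein or inhibit what follows while giving a normal band. They may have failed for that one shared reason. A longer deletion could work, so test this before designing around the domain.

1. Check the boundary at 420 against the predicted structure and an alignment of homologs, and note where the next fold begins.

2. Remove the entire domain. This is the step that matters most. Try deleting through residues 420, 430 and 440, provided these cuts spare the next fold. Keep the promoter and tag unchanged.

3. Make truncations from the C-terminus too, including the N-terminal portion alone. Place the cuts between domains. These may offer another way to save space.

4. Assay everything beside full length and empty vector, scoring enough cells to distinguish weak rescue from none. Include constructs that localize poorly, since they may still function. Calculate percent rescue as 100 × (construct − empty)/(full length − empty), and plot it against endpoint, looking for a rise once the domain is gone.

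5. Repeat any rescue with independent clones. You can also coexpress the failed constructs with full length. Inhibition suggests a dominant-negative product, although a lack of inhibition leaves open that the fragment disables only its own molecule.

If a complete deletion rescues, you have saved over 400 residues. Decide whether its activity, which may be well below normal, is enough for your purpose, and retest before using it in animals. If all the complete deletions fail despite normal abundance and retained partner binding, keep the domain and turn to the C-terminal series. There is no good estimate of how often activity returns, but three constructs will check it for your protein.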